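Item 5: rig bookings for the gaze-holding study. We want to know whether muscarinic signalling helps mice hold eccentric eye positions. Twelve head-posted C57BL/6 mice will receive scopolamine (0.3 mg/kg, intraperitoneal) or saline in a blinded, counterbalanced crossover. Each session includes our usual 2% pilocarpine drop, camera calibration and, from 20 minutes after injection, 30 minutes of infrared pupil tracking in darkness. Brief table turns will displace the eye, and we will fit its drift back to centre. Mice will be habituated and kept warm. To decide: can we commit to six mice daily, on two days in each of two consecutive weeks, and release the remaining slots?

The mouse receives an injection and an eye drop, is calibrated, and then sits in darkness for half an hour. Its pupil would ordinarily open so wide in the dark that the eyelids clip its edge and the tracker loses a reliable centre. Pilocarpine prevents this by activating muscarinic receptors on the iris sphincter. On drug days, though, scopolamine reaches those same receptors through the circulation and blocks them, and it should be acting well before recording begins at 20 minutes. The usual drop has presumably earned its place in mice that had no antagonist on board.

The concentrated local dose of pilocarpine might compete well enough, so failure is not certain. But scopolamine binds tightly and readily dilates mouse pupils, and the drop will be clearing as the session proceeds. A pupil that widens after calibration can shift its apparent centre, while one partly hidden by the lids gives errors that vary with eye position. Either could distort the fitted drift, particularly at the eccentric positions of interest. Lost frames and bias would fall mainly in the scopolamine sessions and could resemble a gaze-holding effect. Counterbalancing cannot remove that, and visibly large pupils could also unblind the operator.

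The other demands on the animal look manageable. Habituation and warmth address restraint stress and cooling, a week is ample washout for this dose, and six sessions fit into a working day. The timetable is therefore reasonable, provided that the eye remains measurable in both conditions.

Do not release the remaining slots yet. First run two or three mice, preferably spares, through the exact sequence with scopolamine and with saline, examining pupil size, edge visibility and calibration stability over the full 30 minutes, including eccentric positions. If tracking holds comparably in both conditions, commit to the four days and release the rest. If it does not, use the retained slots to establish tracking that does not need a constricted pupil, such as following a small marker on the eye, and apply it to both arms before starting the crossover.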